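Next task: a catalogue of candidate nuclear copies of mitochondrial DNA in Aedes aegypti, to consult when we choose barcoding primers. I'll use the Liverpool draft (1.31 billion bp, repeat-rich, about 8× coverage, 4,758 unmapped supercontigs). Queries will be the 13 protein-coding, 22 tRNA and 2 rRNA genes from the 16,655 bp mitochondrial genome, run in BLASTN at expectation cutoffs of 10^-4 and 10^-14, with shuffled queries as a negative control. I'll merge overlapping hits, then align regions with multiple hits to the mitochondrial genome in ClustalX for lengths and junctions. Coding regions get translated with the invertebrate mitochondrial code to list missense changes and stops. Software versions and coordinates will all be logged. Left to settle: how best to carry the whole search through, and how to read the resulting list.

Let's compare our queries with their controls. Shuffling preserves AT richness but destroys simple repeats, so it can understate spurious hits. With low-complexity filtering, that should affect mainly short, marginal matches, hardly the long ones that threaten barcoding.

Next, our nuclear draft may contain real mitochondrial sequence. This matters for near-identical hits without nuclear flanks, so we flag those as unresolved. Retaining them costs little in a candidate list.

Finally, Liverpool differs from field mosquitoes, and an 8× draft can miss or collapse copies. That limits what absence means without undermining the copies we find.

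So we proceed as planned, using sensitive BLASTN rather than megablast, with identical settings for shuffled queries. We treat 10^-14 hits as strong and 10^-4 hits as provisional, remembering that short tRNAs reach the strict cutoff less easily. We merge overlaps, group collinear neighbours and align them with their flanks, allowing for the mitochondrial circle. We record length, identity, junctions, stops and frameshifts. Stops support a nuclear origin, but an intact frame doesn't exclude one, and missense differences can reflect change in either lineage. The result is a usable candidate catalogue rather than a census. We favour primers with 3′ mismatches to the listed copies, especially long, similar ones spanning both primer sites.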